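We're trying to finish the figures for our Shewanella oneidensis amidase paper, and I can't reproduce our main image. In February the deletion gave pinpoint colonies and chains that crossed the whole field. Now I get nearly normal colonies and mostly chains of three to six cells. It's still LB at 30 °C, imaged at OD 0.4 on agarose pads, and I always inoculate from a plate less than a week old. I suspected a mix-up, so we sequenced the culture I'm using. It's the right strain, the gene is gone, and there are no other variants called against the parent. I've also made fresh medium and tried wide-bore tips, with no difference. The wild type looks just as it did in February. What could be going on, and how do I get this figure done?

Your mutant has probably adapted as you restreaked it, since a fresh plate can carry a much-passaged lineage. An amidase mutant can lose much of its growth and chaining defect within about five passages, with no suppressor detectable by sequencing. The cause could be altered expression or a missed mutation, and the pace in Shewanella is uncertain.

- Streak the earliest freezer stock beside your current culture on the same medium. If pinpoint colonies and long chains return, the lineage has changed. Allow an extra day or two, and pick the small colonies.
- Reanalyse your existing reads for insertion sequence hops and amplifications, using breseq for example. Look especially near other hydrolases and their regulators. Finding nothing won't exclude adaptation.
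- If both stocks look mild, check February's LB recipe and ingredient lots. Compare 5 and 10 g/l NaCl, since salt can change chaining and remaking the same medium wouldn't reveal that.
- If that fails too, or you have no early stock, rebuild the deletion and freeze several independent isolates immediately. If those adapt too quickly to image, use an inducible depletion strain.

For the figure, grow three small colonies straight from the early stock or new isolates, and image the first cultures beside wild type and a complemented strain. Quantify cells per chain, including the longest chains and clumps, and plate each imaged culture to confirm that it still gives pinpoint colonies. Use the February image only if you recover that phenotype. Then passage the isolates and parent as often as your working culture, at least five times, and compare with the early stocks. If the defect fades, show both states with passage numbers, taking the earliest as your best estimate of severity.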